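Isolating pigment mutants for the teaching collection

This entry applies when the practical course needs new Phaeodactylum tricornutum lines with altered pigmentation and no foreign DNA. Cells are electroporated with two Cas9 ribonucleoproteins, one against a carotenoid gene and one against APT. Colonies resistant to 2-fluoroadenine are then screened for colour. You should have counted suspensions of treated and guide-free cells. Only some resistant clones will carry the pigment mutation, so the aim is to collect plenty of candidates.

1. Rest the cells for about two days without drug, because residual APT protein keeps new mutants sensitive.
2. **Pour half-salinity L1 agar with both 10 µM 2-fluoroadenine and 5 µg/ml adenine.** Adenine substantially increases knockout recovery while selection remains effective. Keep it in even though it harms wild-type cells and the mutants cannot salvage it. Neither fact predicts its benefit, which is unexplained.
3. Spread the whole suspension over a range of densities to obtain separate colonies. Guide-free cells should give none.
4. Test viability on plain agar, and keep parental stocks free of adenine, since it inhibits them.
5. Incubate for at least two weeks, then restreak. Genotype both alleles of each target, because resistance reports only APT loss.
6. On your first run, divide both suspensions evenly between drug plates with and without adenine. Compare colonies × confirmed edited fraction ÷ cells plated. This check is needed because supporting data are sparse and the dose is not optimised. Do not assume the same benefit in other species.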